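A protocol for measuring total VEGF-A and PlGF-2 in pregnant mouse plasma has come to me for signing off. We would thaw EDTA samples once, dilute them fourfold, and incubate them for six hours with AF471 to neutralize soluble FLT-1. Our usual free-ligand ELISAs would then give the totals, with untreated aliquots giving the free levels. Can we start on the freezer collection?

Calling those readings totals assumes that a pretreatment turns everything bound into something measurable, for two analytes at once. Wherever an unmasking step is incomplete, the remainder goes uncounted, and the shortfall can be quite different for each analyte. Consistent duplicates won't reveal it.

Our unmasking step is AF471. With immobilized FLT-1 it dislodges mouse VEGF-A, yet has no detectable effect on bound PlGF-2, for reasons unknown. I can't assume plasma is the same, but if it is, our PlGF-2 "total" would just be the free level measured again. We would understate it and conclude that almost none circulates in complexes. Even VEGF-A might be only partly recovered.

This isn't ready, because a neutralizing antibody may strip off one ligand and leave another at an overlapping site. Before thawing anything, I'll form each complex on a receptor-coated plate, using 2 ng/ml ligand for two hours. Only then will I add AF471 or isotype, around our working concentration, for six hours with ligand held constant. From the background-subtracted signals for retained ligand, I'll calculate displacement as 1 − (antibody / isotype). A total requires nearly complete release, which I would then confirm with preformed complexes spiked into plasma. For any ligand that falls short, we'll need a validated displacer or a direct assay of its complexes.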